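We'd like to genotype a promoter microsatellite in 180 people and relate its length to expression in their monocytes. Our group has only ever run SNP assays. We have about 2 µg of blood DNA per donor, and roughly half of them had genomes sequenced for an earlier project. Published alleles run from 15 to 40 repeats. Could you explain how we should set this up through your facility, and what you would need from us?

I'd type all 180 donors by fluorescent PCR and capillary electrophoresis. One labelled primer lets us size both alleles, and 15 to 40 repeats is comfortably within range. Treat repeat calls from the existing genomes as approximate, since mixing methods could bias your association. Few short reads span a longer allele, so it can be mis-sized or missed even when it fits within a read, particularly if the repeat sits in an Alu element.

We would need the following from you:

- Send the locus coordinates, genome build, repeat motif and any published primers.
- Supply about 200 ng per donor at 10 ng/µl, measured by fluorescence, in water or low-EDTA TE. Each PCR takes only 10 to 20 ng.
- Include a plate map with coded IDs, randomising donors across three plates to leave room for blanks, shared controls and 10% blind duplicates.
- Tell us which donors have genomes, the read length, and whether the libraries were PCR-free.

We'd design primers in unique flanking sequence for a product of roughly 150 to 350 bp, avoiding common SNPs that could cause allele dropout. A pilot on 12 to 16 donors comes next, ideally spanning the length range according to ExpansionHunter calls from your genomes. GC-rich promoters often need 5% DMSO or 1 M betaine. Sanger sequencing two or three homozygotes then converts apparent fragment sizes into true repeat counts. Allow roughly four to six weeks overall, with the quote and dates to be confirmed once we've seen the locus.

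You would receive two allele lengths per donor, plus the traces. Unlike SNP calls, these need some manual review, because PCR slippage produces stutter peaks that can obscure neighbouring alleles. We'd check duplicate agreement and look for excess homozygotes. If interruptions within the repeat matter to you, or repetitive flanks rule out a short product, deep long-read amplicon sequencing of all donors is the better choice. We'd still size a subset by capillary, as depth alone doesn't make counts exact.

Before seeing the results, fix your main model, usually summed allele length adjusted for age, sex, ancestry and expression batch. Your sequenced donors can also help show whether a nearby SNP explains any association.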